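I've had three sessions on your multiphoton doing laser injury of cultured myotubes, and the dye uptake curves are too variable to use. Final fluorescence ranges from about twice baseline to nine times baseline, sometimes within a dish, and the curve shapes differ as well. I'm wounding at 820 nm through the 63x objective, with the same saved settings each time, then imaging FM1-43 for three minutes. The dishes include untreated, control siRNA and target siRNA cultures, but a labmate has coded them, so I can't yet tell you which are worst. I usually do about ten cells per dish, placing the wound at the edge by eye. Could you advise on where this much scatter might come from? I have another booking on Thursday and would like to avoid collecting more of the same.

The likeliest cause is variable wound size, since small focus or placement errors greatly change two-photon damage. Keep the dishes coded, and on Thursday try these steps.

1. Focus at the myotube's mid-height and center a fixed-size region on its edge. Ask us to check power at the objective first.
2. Choose similarly wide, well-attached myotubes, excluding any already bright or contracting out of focus.
3. Standardize temperature, calcium and time in dye. Subtract background and avoid saturation, since dim baselines inflate ratios and clipping mimics plateaus.

Beforehand, plot your existing endpoints against initial slope, width and baseline, respectively, to see which matters. Start with ten wounds in a spare untreated dish. If those disagree, titrate power before using coded dishes. If they agree, remaining scatter may reflect uneven knockdown, which can leave traces unclassifiable. In that case, also map each myotube by grid or stage position and count those missing an hour later. Detachment doesn't always track failed repair, so check unwounded neighbors and use a viability dye.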